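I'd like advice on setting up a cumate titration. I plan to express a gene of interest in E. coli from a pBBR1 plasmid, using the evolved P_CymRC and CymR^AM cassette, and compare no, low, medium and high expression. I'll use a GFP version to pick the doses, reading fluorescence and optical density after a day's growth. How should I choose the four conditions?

Fix the repressor before picking doses. Its two substitutions, S110G and A171V, increase expression without inducer and jointly push the response toward low concentrations. Your "no expression" culture would contain extra protein, and your middle conditions would be hard to separate. Subtracting the baseline would not remove that protein from the cells.

Change position 110 back to serine and position 171 back to alanine, and confirm both by sequencing. Retain P_CymRC and the gene's codon optimization. The resulting circuit titrates over a wider range, and its background is below that of both the evolved and canonical versions.

Grow the GFP version in triplicate in LB with 0.5% NaCl for 24 hours at 37°C. Cover 2.5 to 200 µM cumate from ethanol stocks, giving every culture, including the uninduced one, the same ethanol volume. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600).

Choose low, medium and high doses from the foot, middle and top of that curve. Because even this circuit expresses a little without cumate, use an empty vector for your "no expression" condition.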